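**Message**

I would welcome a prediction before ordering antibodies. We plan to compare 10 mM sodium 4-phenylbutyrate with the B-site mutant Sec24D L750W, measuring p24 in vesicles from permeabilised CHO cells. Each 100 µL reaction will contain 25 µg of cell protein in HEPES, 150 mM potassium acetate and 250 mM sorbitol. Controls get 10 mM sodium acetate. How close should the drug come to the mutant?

**Reply**

Your reference sample contains a concentrated ingredient that is assumed to do nothing. When a substance is that plentiful, its minor chemistry can shift the reference itself. Something similar happens with isolated lymphatic vessels, where sorbitol used as an osmotic filler slows contractions in the controls, possibly through its metabolism.

In your tubes, the ingredient with a known route to interference is acetate. It binds the B-site arginines that recognise the carboxylates of export signals and 4-phenylbutyrate, and it exceeds your drug fifteenfold. It probably weakens wild-type capture and leaves the drug less to do, so you would underestimate the drug's effect. I cannot say by how much.

Change to 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2; these cells bud without sorbitol. Wash and resuspend the permeabilised cells in that buffer, store both coats in chloride, and replace the sodium acetate control with NaCl. Then expect the drug to leave about half of p24 packaging, and the mutant about a fifth to a quarter once you correct for vesicle yield.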